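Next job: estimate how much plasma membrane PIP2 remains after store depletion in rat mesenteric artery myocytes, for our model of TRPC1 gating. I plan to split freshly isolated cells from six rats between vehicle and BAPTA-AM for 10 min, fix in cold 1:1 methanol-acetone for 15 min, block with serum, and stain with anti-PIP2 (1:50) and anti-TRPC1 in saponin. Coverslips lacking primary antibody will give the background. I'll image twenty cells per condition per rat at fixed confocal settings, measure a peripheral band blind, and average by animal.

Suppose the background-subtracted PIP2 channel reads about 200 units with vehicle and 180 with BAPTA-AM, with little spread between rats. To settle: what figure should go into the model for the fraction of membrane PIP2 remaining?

The ratio 180/200 suggests 90% remaining, but only if the stain reports the lipid that was in the living membrane.

During the ten minutes of loading, a myocyte gradually cleaves BAPTA-AM, its cytosolic calcium is buffered, and its stores begin to leak empty. A PIP2 molecule may be hydrolysed by phospholipase C and replaced within minutes. Depletion could be incomplete, and calcium buffering could itself restrain the enzyme, so a small fall is biologically possible. That uncertainty matters less than the next step.

On entering methanol-acetone, the cell's proteins precipitate and its bilayer dissolves. TRPC1 stays in the protein skeleton, but nothing crosslinks PIP2 in place. Over fifteen minutes it loses the membrane that held it, and it can be extracted, displaced or stranded on basic proteins. Its highly charged headgroup may keep some behind, but that remnant need not be proportional to the original pool. Serum and saponin then offer further opportunities for loss. By the time the antibody arrives, the membrane of interest no longer exists.

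Equal treatment of both groups would rescue the ratio only if the same fraction survived and all the signal were specific. Protein-associated lipid and off-target primary binding could instead dominate, and omitting the primary measures neither. For illustration, a constant 160 units of such signal would turn an apparent 10% fall into a 50% fall. Agreement between rats would be just as good in that case.

No figure from this experiment should go into the model, including 0.90. The parameter should remain free until it is measured with membranes preserved, using formaldehyde with a little glutaraldehyde and a validated cold saponin protocol, or a live Tubby or PLCδ1-PH reporter. Strong depletion, for example with ionomycin and calcium in cells without BAPTA, should establish the signal floor, and store emptying at ten minutes should be confirmed.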